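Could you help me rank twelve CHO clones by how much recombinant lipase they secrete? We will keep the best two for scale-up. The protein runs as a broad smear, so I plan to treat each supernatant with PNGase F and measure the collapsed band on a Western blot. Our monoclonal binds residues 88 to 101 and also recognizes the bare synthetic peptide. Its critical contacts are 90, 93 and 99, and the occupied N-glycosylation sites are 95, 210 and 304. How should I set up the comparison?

Rank the clones with an antibody against a tag or an epitope far from any glycan. PNGase F converts glycosylated asparagine 95 to aspartate, placing a negative charge among your monoclonal's contacts. That could blank even your best producer's lane, although the antibody needs no sugar and 95 is not a critical contact.

Before using the current antibody for ranking, digest one supernatant and probe duplicate blots with both antibodies. A band seen only by the distant antibody indicates lost recognition. EndoH may preserve binding, but it will not collapse a smear of complex glycans.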